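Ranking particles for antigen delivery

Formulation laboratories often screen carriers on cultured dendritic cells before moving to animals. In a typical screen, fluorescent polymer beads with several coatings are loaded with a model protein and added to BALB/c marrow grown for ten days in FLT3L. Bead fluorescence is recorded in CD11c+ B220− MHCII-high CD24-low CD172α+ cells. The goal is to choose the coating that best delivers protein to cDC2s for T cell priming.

Ranking on the whole gate may reward delivery to the wrong cells. Roughly half can be DC-lineage precursors, which collect particles efficiently yet stimulate naive T cells poorly.

Stain chilled cells for CD115 and CX3CR1, and rank coatings by uptake in the double-negative cDC2s, subtracting a 4°C control. Score double-positive precursors separately, and use CD83 to distinguish mature from immature cDC2s. Confirm promising coatings in priming assays with sorted subsets. Because the estimate of precursor abundance rests on limited C57BL/6 evidence, measure it in your own strain and with each coating.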